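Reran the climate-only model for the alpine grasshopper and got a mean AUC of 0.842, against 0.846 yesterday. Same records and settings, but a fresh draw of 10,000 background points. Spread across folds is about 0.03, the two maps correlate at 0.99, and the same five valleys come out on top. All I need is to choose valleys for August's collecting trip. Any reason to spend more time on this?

No, go ahead and plan the trip around those five valleys. A change of 0.004 in AUC is ordinary noise from redrawing the background points and is far smaller than your 0.03 spread across folds. More importantly, the maps are almost identical and your shortlist hasn't changed.

Choose among the five on access, collecting permits and whether adults will be out at that elevation in August, keeping one or two in reserve for bad weather. Save either run with its background points so you can reproduce the map later.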